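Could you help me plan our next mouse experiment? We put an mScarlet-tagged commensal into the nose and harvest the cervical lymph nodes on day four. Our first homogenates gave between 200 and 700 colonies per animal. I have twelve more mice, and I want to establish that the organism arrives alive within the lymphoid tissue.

Colonies like yours arise when bacteria travel along lymphatics and end up anywhere in the piece you dissect. Some stop in attached vessels, some at the capsule, and some may go deeper. Grinding mixes them all, so your counts are possible with virtually no entry.

Plate nodes from six mice to confirm viability. From the other six, remove nodes with their surroundings intact, fix, cryoprotect and cut 10 µm longitudinal sections throughout. At 200 bacteria, viewing a tenth of the tissue gives only about twenty sightings, so keep every section.

Label B220, CD3 and nuclei, and spend most of your effort acquiring complete 40× mosaics that include the outer edges. For each mouse, record intact bacteria separately for surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones, then calculate the proportion in those two zones. Obtain control tissue from animals given untagged bacteria, and check colony fluorescence without selection.

Live delivery on day four is supported if plates grow and bacteria appear in the lymphocyte zones. Otherwise, entry remains undemonstrated.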